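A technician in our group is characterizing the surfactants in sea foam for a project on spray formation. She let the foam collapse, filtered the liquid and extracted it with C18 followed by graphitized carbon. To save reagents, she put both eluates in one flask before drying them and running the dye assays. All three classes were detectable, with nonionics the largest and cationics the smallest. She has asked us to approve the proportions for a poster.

We cannot approve these proportions yet, because the classes alter one another's readings. Anionics can conceal most of the cationic signal. Cationics can raise a cobalt thiocyanate reading of nonionics by roughly a third to a half at similar concentrations. Her ranking might be real, but the shared flask could have helped create it. Left apart, the C18 extract would have held most of the recovered anionics and the carbon extract most of the recovered cationics.

She should extract more foam liquid and give each eluate its own vial. Each is dried, redissolved in a known volume of water and tested for all three classes against its own cartridge blank. The total for a class is (C₁V₁ + C₂V₂)/V_sample, where C and V are the concentration and volume of each extract.

The interference sizes are known for only a few model surfactants, so she cannot use them to adjust her old numbers. She should check cationic spike recovery in replicate extracts, measure whole-procedure recovery with a mixed standard in salt water, and label cationics as likely underestimates.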